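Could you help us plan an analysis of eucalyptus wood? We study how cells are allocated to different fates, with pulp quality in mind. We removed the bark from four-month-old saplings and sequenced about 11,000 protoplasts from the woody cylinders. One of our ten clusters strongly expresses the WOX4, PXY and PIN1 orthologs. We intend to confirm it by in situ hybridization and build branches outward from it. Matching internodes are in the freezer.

Use those internodes to identify the mature fates first. Your initials probably went out with the bark, and your proposed root could be ray parenchyma, where a lineage finishes. Probes could mislead you, since rays extend right up to the cambium. This is a lesson from poplar, with inconsistent results across labs, so test it in eucalyptus as follows.

Collect three cell types by laser microdissection: fibers in transverse view, visibly pitted vessels in tangential view, and rays from only the middle of tangential sections. Aim for three replicates apiece, each about 1.6 square millimeters of 16-micrometer cryosections. Budget roughly sixfold longer for rays.

The decisive step is comparing whole transcriptomes. Give a cluster a reference's name when both overall correlation and overlap in upregulated genes favor it. Rays should also show photosynthesis genes, vessels expansins, and fibers strong secondary-wall expression.

If your candidate matches rays, point development toward it. Search the unassigned clusters for separate ray and fusiform precursors, where meristem gene sets should peak, and present those origins as hypotheses.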